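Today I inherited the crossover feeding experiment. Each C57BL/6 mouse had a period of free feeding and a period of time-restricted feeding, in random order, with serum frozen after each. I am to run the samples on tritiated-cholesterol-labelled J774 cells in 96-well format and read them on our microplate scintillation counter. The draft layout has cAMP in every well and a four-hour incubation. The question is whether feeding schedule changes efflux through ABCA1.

First I need the size of the thing I am measuring. The totals will probably be 10-12%, but with mouse serum only about 1 percentage point of that should be ABCA1, and anything from 0 to 2 would be unsurprising. Thinking in human terms could put me out severalfold. Mice may have less pre-beta HDL, though that explanation is untested. Using each mouse as its own control does not separate the routes, so the layout must change.

1. I will add 0.4 volumes of 20% PEG 8000 to each serum, spin out the apoB lipoproteins, and use the supernatant at 2.8%, which corresponds to 2% serum.
2. Half the labelled wells will get 0.3 mM cpt-cAMP for 16-18 hours, and half will get none. Every sample goes on at least three wells of each kind for four hours, with both bleeds from a mouse sharing a plate.
3. Both halves need serum-free blanks and lipid-free apoA-I. If cAMP raises apoA-I efflux severalfold, I can trust the induction even when serum barely responds.
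4. For each well I will divide medium counts by medium plus cell counts, multiply by 100, and remove that condition's blank.
5. Induced minus uninduced efflux gives my ABCA1 proxy in points, which I will tabulate beside both totals. Negative values stay in, since dropping them would inflate the mean.
6. Its standard error is sqrt(s1²/n1 + s2²/n2), from each condition's standard deviation and well count. If triplicates scatter by 0.5 points, that comes to about 0.4, nearly half my signal.
7. A pilot plate will tell me how many wells I need and whether we have enough animals. I will then compare the proxy between schedules within mice, allowing for period, with the mouse as the replicate.

The one-point figure has a narrow evidence base. If my paired wells disagree with it, I will go with the wells.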